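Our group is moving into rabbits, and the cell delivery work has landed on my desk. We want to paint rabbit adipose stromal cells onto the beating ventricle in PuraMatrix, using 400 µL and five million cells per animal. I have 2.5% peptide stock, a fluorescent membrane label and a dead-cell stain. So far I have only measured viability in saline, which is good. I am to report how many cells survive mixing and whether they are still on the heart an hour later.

The stock is acidic, and the biggest decision is to leave it that way. Bringing it to pH 7 with NaOH makes compact aggregates and increases cell death, possibly because of the aggregates themselves. Sonicating them restores survival, but that milky material is nearly gone from a heart within an hour. The peptide probably has to finish assembling on the tissue. Without base, the mixture sits at pH 4–5, which stromal cells can tolerate for an hour.

What I must control is final peptide concentration. Below 0.8% it holds poorly, and from 1.2% it harms cells within minutes. I will start at 0.9%.

1. I will sonicate the untreated stock to thin it.
2. Stock volume is final volume × target concentration ÷ stock concentration, so I need 400 × 0.9 ÷ 2.5 = 144 µL.
3. Adding 56 µL of 36% sucrose gives 200 µL at about 10% sucrose, without starting gelation.
4. I will suspend the five million labeled cells in 200 µL of Hanks' balanced salt solution.
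5. Once the heart is exposed, I will gently combine the two. The salt starts gradual setting, leaving at least twenty minutes for pipetting.
6. I will spread the mixture dropwise over the target.

Support for this recipe comes from rat hearts and a few rat and human stromal cell types, and the evidence against neutralizing is thin. Rabbit cells could be more sensitive to acid. Before any surgery, I will therefore stain for dead cells in 0.8%, 0.9% and 1.0% gels at 10 and 60 minutes, alongside saline. I will also hold 20 µL of each on a vertical slide for five minutes and discard any that runs.

A slide can pass a gel that a heart will shed, so my retention answer must come from finding labeled cells on the ventricle after an hour with the chest closed.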